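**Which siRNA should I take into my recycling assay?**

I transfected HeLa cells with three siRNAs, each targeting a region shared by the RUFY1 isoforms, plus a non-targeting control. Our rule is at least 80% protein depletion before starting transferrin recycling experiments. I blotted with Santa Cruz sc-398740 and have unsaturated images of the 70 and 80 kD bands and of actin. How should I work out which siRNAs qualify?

**Best answer**

Score them on the 80 kD band only. Although 70 kD is right for the short isoform, the band sc-398740 gives there in HeLa is non-specific and persists through knockdown. If it makes up half your control signal, summing would make 90% depletion look like 45%, and you would reject a good siRNA.

Box the upper band and choose nearby background, avoiding the lower band with both boxes. On a bright-on-dark image, take area × (band mean − background mean), then divide by the corresponding actin signal. Calling that ratio Q, use:

Percent depletion = 100 × (1 − Q_siRNA / mean Q_control)

Use controls from the same blot, advance the siRNAs that reach 80%, and describe the result as depletion of long-isoform RUFY1. To claim total depletion, you need an antibody validated for both forms, because some short isoform could hide under the lower band.

This cross-reaction is not widely documented, but your own lanes can check it. Wherever the upper band fades strongly, the lower one should hold steady.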